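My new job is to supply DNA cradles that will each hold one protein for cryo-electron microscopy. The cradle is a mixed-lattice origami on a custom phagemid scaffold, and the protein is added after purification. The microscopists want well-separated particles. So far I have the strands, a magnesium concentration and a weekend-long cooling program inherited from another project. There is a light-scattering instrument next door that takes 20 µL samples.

The weekend program feels safe, but I have no reason to think the cradle needs it. Complex origami can fold in 1–4 hours, and finished particles left warm seem to stick together. What I need to know is where this one folds.

I could borrow the square-lattice starting program, 65 to 58 °C at 30 minutes per degree, but a mixed lattice might fold below that. I'll measure instead. I'll denature the ordinary mixture at 67 °C and follow static scattering while cooling, giving each degree 30 minutes. Staples scatter little, so large rises will show scaffolds gaining mass. I mustn't rush or use a melting curve, since these would put the window too low or too high, respectively.

My program will be 15 minutes at 67 °C, the rising steps only, and a quick drop to 4 °C. Fast steps get 10–30 minutes, and those still climbing get an hour.

Some designs may need longer, and scattering can't identify monomers, so I'll run a gel and image the leading band. Incomplete cradles mean revisiting the window and dwells. Multimers mean cutting warm time below the window.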